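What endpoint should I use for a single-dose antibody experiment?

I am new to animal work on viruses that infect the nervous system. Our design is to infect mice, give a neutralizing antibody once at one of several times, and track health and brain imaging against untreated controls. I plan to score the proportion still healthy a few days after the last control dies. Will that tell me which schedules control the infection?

It will tell you which schedules buy time. To learn which ones save animals, follow survivors for months. Virus can persist where it was inoculated while brain scans stay clear, then flare two to three weeks after the dose. Even immunocompetent mice may die over two months after infection.

Scan the entry site and spine along with the brain until the end, and check seemingly cured animals by quantitative RT-PCR. Measure antibody half-life so you can relate any flare to the fraction left, which is 0.5^(days since dosing/half-life).

Lasting control can depend on the host. Treated mice lacking adaptive immunity show what mere postponement looks like, while an equally neutralizing Fc-disabled antibody tests the contribution of effector functions.

Compare final survival for each dosing time, before and after neuroinvasion. Sooner generally protects better, and evidence for the opposite is limited. Labs do get conflicting results, so check with your own system and adequate group sizes. Multiple doses or added vaccine may behave differently, and exposed people always need prompt prophylaxis.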